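Can a process be assumed safe because a drug isn't aimed at it? In leaves, streptomycin targets protein synthesis inside chloroplasts. Nevertheless, a pigment-converting enzyme made outside them works more slowly, possibly in reaction to interrupted repair, so pigment recovery needs its own measurement.

In neurons, a drug chosen to close chloride channels also depolarizes the membrane. That probably explains why chloride can climb when it was expected to fall, so voltage needs measuring too. Each drug alters something that the experimenter took as fixed.

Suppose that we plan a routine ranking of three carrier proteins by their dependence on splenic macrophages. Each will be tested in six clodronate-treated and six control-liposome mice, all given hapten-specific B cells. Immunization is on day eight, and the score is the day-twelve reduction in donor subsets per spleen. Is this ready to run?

The score credits the target with every consequence of treatment. What it takes as fixed, like pigment turnover or voltage, is the splenic B cell population. Clodronate can diminish this substantially despite the wait, making even a macrophage-independent carrier look dependent. The effect is unexplained and varies between laboratories, so add these steps first.

1. Bead-count total B cells, including CD138-positive, CD19-low plasmablasts, and report any loss separately.
2. Include unimmunized recipients of both treatments. If their absolute donor numbers match, keep the original score.
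3. If their donor numbers instead fall in proportion to the pool, score carriers using 100 × donor subset events ÷ total B cell events in each spleen.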